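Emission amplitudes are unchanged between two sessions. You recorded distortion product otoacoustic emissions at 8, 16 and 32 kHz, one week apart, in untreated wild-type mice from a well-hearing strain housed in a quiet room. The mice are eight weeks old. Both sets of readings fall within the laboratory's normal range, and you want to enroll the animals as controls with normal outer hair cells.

Enroll them as planned. Steady emissions become misleading in aging mice, which can gradually lose half or more of their outer hair cells toward the apex while their responses stay close to youthful values. Claims about survival in those animals require cell counts at each place. Your mice are only eight weeks old, so that slow loss has had no time to develop, and nothing in their history suggests injury. Normal, repeatable emissions are an appropriate screen here. Record the amplitudes and stimulus levels as the baseline and continue.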